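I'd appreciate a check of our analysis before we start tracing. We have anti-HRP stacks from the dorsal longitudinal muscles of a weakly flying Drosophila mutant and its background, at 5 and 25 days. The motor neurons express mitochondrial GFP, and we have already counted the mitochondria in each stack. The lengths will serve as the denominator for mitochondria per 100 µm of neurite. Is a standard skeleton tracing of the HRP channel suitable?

Yes, it is. HRP length causes trouble in aging flight mutants when it is taken as evidence that synapses are intact, because branches can persist or extend while their boutons lose Synapsin and dPak. Your lengths are only a denominator. You need to know how much neurite was sampled, with or without synapses, and HRP gives you that directly.

Go ahead with the usual analysis:

1. Check that the stacks cover a matching region and depth of the same fiber, and that voxel sizes are calibrated.
2. Trace in three dimensions, blind to genotype and age, and inspect the skeletons for gaps and false spurs.
3. Keep only the mitochondria that lie within the branches you traced.
4. Calculate 100 × mitochondria / length in µm, giving one value per fly.
5. Fit genotype, age and their interaction.

Show the counts and lengths next to the ratio, so that readers can see whether a change reflects fewer mitochondria or more neurite. You can then report the outcome as mitochondrial density, with no further staining needed.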